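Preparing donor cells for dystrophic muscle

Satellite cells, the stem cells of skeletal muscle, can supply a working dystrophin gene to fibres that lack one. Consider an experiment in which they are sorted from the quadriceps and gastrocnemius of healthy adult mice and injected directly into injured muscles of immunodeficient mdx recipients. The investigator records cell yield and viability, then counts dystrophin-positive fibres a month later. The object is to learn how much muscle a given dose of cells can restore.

The answer depends partly on how the cells leave the donor tissue. Enzymatic dissociation turns on p38 and JNK, two kinases that promote untimely activation and cell death. Both are active long before a traditional 90-minute incubation ends, so neither later cooling nor immediate injection prevents the harm. The remedy is to inhibit both throughout isolation and limit digestion to about 40 minutes.

The working combination is 10 µM SB202190 and 2.5 µM SP600125, freshly diluted from DMSO stocks. The pair protects better than either compound alone. The harvest medium and washes contain a tenth of these concentrations, and every other solution contains the full amount.

Place excised muscle directly in harvest medium made from HBSS, 0.2% BSA and antibiotics. Mince it in a solution of 2 mg/mL collagenase A, 3 mg/mL dispase II and 10 µg/mL DNase I, supplemented with 0.4 mM CaCl₂ and 5 mM MgCl₂. Hold it at 37 °C with a gentle shake at 10-minute intervals. After 20 minutes, allow the fragments to sink and draw the upper phase into ice-cold HBSS/BSA. Give the residue a further 20 minutes in new enzyme solution.

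Pass the pooled material through a 40 µm mesh, centrifuge at 300 × g for 10 minutes and lyse erythrocytes for 10 minutes. Wash, label for 45 minutes on ice, and collect viable cells that express CD34 and α7-integrin but lack SCA1 and lineage markers. The sorting and collection buffers also need both drugs.

Support for improved engraftment is still limited, so validate the procedure against vehicle alone. Expect reduced phospho-HSP27 and phospho-c-JUN at the end of digestion, better viability and yield, higher Pax7 and Calcr transcripts, and lower Myod1 and Cdkn1a. Fos induction and the early loss of PAX7 protein persist, so the cells should not be called truly quiescent. If too few are released, use a time course to find the shortest sufficient incubation.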